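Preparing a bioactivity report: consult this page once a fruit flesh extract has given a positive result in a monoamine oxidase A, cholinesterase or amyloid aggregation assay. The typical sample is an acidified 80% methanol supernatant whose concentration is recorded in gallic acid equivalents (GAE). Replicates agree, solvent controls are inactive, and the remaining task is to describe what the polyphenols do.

1. Look for protein first. Apple extracts keep substantial thaumatin-like protein, and that fraction is inhibitory in all three assays, which solvent controls cannot reveal. Run the equivalent of 20–35 mg of flesh on reducing 15% SDS-PAGE, with sample buffer alongside. Expect Coomassie staining near 33 kDa.
2. Split the extract by size so that each part can be tested. Apply 1 mL to 120 mL of Superdex 75 in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl, at 1 mL/min. Watch at 280 nm for protein around 0.6 column volumes.
3. Recover the adsorbed polyphenols by running past 1.3 volumes and then injecting 1 mL of 1 M NaOH. Neutralise that pool immediately, because alkali destroys phenolics.
4. Show that these pools have lost the band, and measure GAE again because separation changes concentrations.
5. Compare unfractionated extract, protein and pools against buffer-matched blanks. Use protein units for protein and GAE for polyphenols. Avoid subtracting an estimated protein share, since additivity may fail.
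6. State the limits. Bound polyphenols could contribute to the protein fraction's activity, and support comes from a single apple cultivar, so test other material individually.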